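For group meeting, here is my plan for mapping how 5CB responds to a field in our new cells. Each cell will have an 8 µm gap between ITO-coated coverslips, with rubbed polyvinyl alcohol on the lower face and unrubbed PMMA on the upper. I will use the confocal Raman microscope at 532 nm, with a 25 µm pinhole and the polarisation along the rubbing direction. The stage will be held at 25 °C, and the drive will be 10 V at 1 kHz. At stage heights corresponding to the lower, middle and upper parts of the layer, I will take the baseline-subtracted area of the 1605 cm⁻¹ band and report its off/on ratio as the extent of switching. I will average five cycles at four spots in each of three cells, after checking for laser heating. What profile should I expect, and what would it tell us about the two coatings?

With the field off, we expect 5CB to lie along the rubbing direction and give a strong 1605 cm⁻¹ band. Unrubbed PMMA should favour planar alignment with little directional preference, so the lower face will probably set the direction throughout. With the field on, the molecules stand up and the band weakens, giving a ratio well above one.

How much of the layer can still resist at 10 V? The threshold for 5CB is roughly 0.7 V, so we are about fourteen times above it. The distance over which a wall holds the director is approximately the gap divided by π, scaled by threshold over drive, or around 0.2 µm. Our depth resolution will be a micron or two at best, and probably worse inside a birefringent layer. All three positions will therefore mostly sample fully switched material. If the raw profile nevertheless slopes, we should ask what else the voltage has changed. The liquid crystal is also part of our optical path, and reorienting it alters its refractive index. The same stage height then samples a different focal volume, with an error that depends on depth. This would survive both the off/on ratio and our averaging, and we have no grounds for assuming it is small.

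The remedy is an internal standard from the 5CB itself. We will record full spectra and select a band whose intensity holds steady as we rotate the polarisation on a uniformly aligned, untwisted sample. Each 1605 cm⁻¹ area will be normalised to it before we compare states or heights. The reference band's own off/on ratio will measure the optical contribution.

The normalised changes will probably be similar throughout, which would not prove equal anchoring at our resolution. We will attribute a difference to the coatings only tentatively, and only if it outlasts normalisation and exceeds the noise.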